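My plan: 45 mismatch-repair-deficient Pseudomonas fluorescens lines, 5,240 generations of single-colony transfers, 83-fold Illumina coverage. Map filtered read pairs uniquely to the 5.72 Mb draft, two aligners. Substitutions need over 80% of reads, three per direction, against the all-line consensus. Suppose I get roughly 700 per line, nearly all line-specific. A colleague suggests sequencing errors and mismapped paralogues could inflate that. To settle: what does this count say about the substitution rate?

A substitution fixed during single-colony transfers should appear in essentially every read covering that site in one line, and be absent from the others. The calling rules look for exactly that pattern. Comparing against the all-line consensus also removes differences inherited from the ancestor and mistakes in the draft reference.

Could sequencing errors imitate it? They occur at roughly 0.1–1% per base, whereas a call at 83-fold coverage needs about 67 reads agreeing on the same wrong base, with support from both directions. Random errors will effectively never do that. Systematic errors tend to favour one strand and recur at the same site across samples, so they would not give hundreds of calls private to each line.

Mismapped paralogues face similar obstacles. Unique mapping discards ambiguous pairs, and the second aligner checks for placement quirks. A repeat collapsed in the draft usually produces a mixture of bases that fails the 80% threshold. All 45 lines also carry the same paralogues, so any such artefact should be shared among them. To inflate the count by even 10%, these routes would have to supply about 70 false calls per line, nearly all line-specific, which is not credible with these filters.

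The count can therefore be taken as real. Dividing 700 by 5,240 generations gives about 0.13 substitutions per genome per generation. Dividing again by 5.72 million sites gives **about 2.3 × 10⁻⁸ substitutions per site per generation**, with the exact figure using each line's callable sites as the denominator.

The roughly 31,500 events put the counting error below 1%, and the reported confidence interval should come from the variation among lines. The rate is on the order of a hundred times that typical of repair-proficient bacteria, as expected after losing mismatch repair.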